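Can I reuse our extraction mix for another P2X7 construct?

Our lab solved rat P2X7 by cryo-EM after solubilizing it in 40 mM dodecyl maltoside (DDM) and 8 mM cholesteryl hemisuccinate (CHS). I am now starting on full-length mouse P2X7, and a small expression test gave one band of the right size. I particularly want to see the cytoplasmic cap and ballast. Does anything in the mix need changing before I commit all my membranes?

You can keep that mix. The ortholog that calls for a change is human P2X7, which can lose its cytoplasmic density after extraction in 8 mM CHS even though the rest of the map looks fine. It is therefore solubilized with about 17 mM. Your construct is mouse, which, like rat, does not need the increase.

Homogenize the membranes in 50 mM Tris at pH 8.0, 150 mM NaCl and 15% glycerol, then bring them to 40 mM DDM and 8 mM CHS. Mixing for 90 minutes and spinning for an hour at 186,000 × g, both at 4 °C, are reasonable defaults. Run the affinity column in Tris-buffered saline containing 5% glycerol, 1 mM DDM and 0.2 mM CHS. Finish with size exclusion in 20 mM HEPES at pH 7.0, 100 mM NaCl and 0.5 mM DDM.

After that, check the peak on a gel, freeze grids and classify the particles as you normally would. This preparation is suitable for seeing the mouse cap and ballast.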